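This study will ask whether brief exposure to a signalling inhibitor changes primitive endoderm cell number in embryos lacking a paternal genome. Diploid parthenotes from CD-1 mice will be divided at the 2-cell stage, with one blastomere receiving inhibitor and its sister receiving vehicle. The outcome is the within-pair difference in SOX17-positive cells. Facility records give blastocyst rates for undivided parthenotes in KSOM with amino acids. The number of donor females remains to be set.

Facility rates will not determine enrolment, because divided parthenotes can develop very poorly in KSOM(aa) that suits undivided parthenotes and divided fertilized embryos alike. That evidence is limited to B6C3F1 oocytes in one laboratory, so CD-1 yield will be measured directly. We will first compare two commercial single-step human IVF media, SAGE 1-Step and Global, using approximately 25 untreated pairs each from common activation batches. Only then will we fix the medium and donor number, using the lower confidence limit for the share of pairs forming two blastocysts and allowing for other losses.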